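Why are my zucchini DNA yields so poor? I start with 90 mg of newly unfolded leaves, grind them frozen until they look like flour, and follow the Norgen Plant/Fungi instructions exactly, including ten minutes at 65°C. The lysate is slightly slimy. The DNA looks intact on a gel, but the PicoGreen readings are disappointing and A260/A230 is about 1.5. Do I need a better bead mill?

Your grinding sounds fine. The first thing to change is the lysis temperature, because young squash leaves can give around three times as much DNA with this kit when you omit heating. One plausible, unproven reason is that hot CTAB buffer dissolves more mucilage, which interferes with binding to silica. Grinding harder would not fix that.

Add the usual 500 µL Lysis Buffer L and 1 µL RNase A, vortex for 20 seconds, and stand the tube at roughly 25°C for ten minutes with a couple of inversions. Don't go cold at this stage, or the CTAB may come out of solution. Then resume the instructions at the Binding Buffer I step, including the five minutes on ice.

The supporting evidence is narrow, so check it by processing equal halves of several powders with and without heat. If the heated halves have both lower PicoGreen yields and lower A260/A230, suspect co-extracted contaminants. Don't make this a rule for the whole lab, though. Grasses and SDS-based kits should still start at 65°C.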